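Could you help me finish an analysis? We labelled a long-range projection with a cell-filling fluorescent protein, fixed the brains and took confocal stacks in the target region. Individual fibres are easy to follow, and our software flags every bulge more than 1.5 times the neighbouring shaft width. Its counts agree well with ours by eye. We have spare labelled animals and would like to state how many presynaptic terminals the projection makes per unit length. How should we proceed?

Your priority is to learn how bulges relate to synapses in this projection. The software and your eyes both judge shape, so both accept non-synaptic swellings and overlook synapses between swellings. Wider bulges may be synaptic more often, but you cannot rely on a stricter cutoff to separate them.

Avoid taking a factor from the literature. The non-synaptic share can be a third or so, or very small. Labs differ, and it is not known whether their pathways or their methods are the reason. Use your spare animals to check directly.

1. Label the vasculature and image it alongside the fibres. Collect volume electron microscopy (EM) from the same place, covering at least 40–50 µm on every axis.
2. Align the volumes with an affine fit to vascular branch points.
3. Place a 5 µm box where a labelled fibre should be, and trace the EM axons passing through it. Eliminate those deviating more than 5 µm from its route. Expect one survivor after about 40 µm, probably further in parallel bundles.
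4. Verify that survivor against independently marked bulge positions, then use these to locate nearby fibres. Correct any optical tracing errors that EM exposes.
5. Examine each flagged bulge for synaptic specializations. Synaptic bulges divided by all examined bulges gives p.
6. Examine the shafts as well. Optically detected presynaptic sites divided by all presynaptic sites gives s.
7. For N bulges over length L, report p × N / (s × L). Propagate the uncertainty in p and s, and bootstrap over axons or animals.

Recheck the calibration if you change region, cell type, fixation or threshold, or move to live imaging.

If EM is out of reach, publish N / L as raw varicosity density. Beside it, give a labelled sensitivity range with your assumed fractions stated. Pair low p with high s for the bottom, and high p with low s for the top. The truth could lie on either side of your raw value.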